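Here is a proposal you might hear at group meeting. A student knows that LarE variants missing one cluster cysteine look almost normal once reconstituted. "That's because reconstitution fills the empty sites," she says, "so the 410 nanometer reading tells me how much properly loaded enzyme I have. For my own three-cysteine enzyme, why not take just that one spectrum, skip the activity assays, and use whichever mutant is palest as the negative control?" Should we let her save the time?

We should ask her to do the assays. Notice that she has turned a likely explanation into a calibration. Reconstitution probably does fill poorly occupied sites, but nonspecific iron-sulfur material can absorb there too, and her one reading cannot separate them. And even if she is right about the filling, the palest mutant may still be an active enzyme.

What do we actually know? In Thermotoga maritima LarE, a single alanine substitution roughly halves A410/A280 after aerobic purification. After reconstitution, absorbance is close to wild type, and about two-thirds of the coupled-assay signal remains. Applied to LarE, her shortcut would skip the spectrum that shows the defect and hand her a working enzyme as a negative control. She has to find out whether her protein does the same.

So she begins by purifying wild type and mutants identically. She compares A410/A280 right away, at 100 micromolar protein, with the same air exposure for every sample. Remember, even wild-type LarE fades in air.

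Next she reconstitutes them in parallel, anoxically, with DTT, excess iron and a sulfur source. She desalts and takes a second set of spectra.

Now comes the step she most wanted to drop. Keeping the proteins anoxic, she assays every single mutant beside a no-enzyme blank and several dilutions of wild type. Why dilutions? Because a coupled assay can be nonlinear in enzyme amount, as LarE's is, and she needs that curve to interpret a partial signal.

Then she decides. If a mutant has no cluster peak and only background activity, while wild type has both peak and activity, she can use it. If the singles stay active, she makes the three doubles and the triple and looks for progressive loss. She checks that the triple folds, reconstitutes it to see how much color appears without those cysteines, and takes it forward as her candidate control.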